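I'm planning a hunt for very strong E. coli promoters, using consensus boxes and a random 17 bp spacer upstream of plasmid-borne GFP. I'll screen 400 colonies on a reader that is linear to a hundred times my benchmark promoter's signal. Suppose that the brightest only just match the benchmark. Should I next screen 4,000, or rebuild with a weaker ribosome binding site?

A plateau usually suggests detector saturation, but your linear range excludes that.

Consider instead that you only see sequences that have been successfully copied. Whenever some members of a pool consistently copy badly, a larger sample just gives you more of the others. People assembling GC-rich genomes meet this when whole gene clusters stay missing despite deep short-read coverage, possibly through library bias or collapsed repeats.

Your copying step is growth into a colony, and picking 4,000 amounts to buying more coverage. If the best promoters never form colonies, you'll mistake what the cells tolerate for what the design can achieve.

Libraries this close to optimal can lose most of their variants that way, and the survivors are enriched for motifs that restrain transcription. Even thirtyfold weaker translation can leave the ceiling unchanged, so transcription or the RNA is probably responsible.

I'd therefore build two controls next: a low-activity library with 15 bp spacers, and your random region without promoter boxes. Assemble all three in replicate with matched DNA and cells, count colonies, and sequence several dozen from each. A yield deficit with skewed motifs points to selection. You could then try a single-copy vector, or repression until measurement. Neither is a proven fix, so trust one only if yield and composition approach the controls.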